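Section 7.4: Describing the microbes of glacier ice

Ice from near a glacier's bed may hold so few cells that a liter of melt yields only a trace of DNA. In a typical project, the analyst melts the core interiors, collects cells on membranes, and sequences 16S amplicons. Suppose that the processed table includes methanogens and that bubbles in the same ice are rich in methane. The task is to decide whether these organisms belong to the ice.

That decision requires controls capable of revealing archaea. Deleting published contaminant genera is insufficient, since those catalogs chiefly cover bacteria, while methanogens also occur in extraction blanks. An introduced sequence can match the trapped gas by coincidence.

Process sterile artificial ice, extraction blanks, and no-template reactions alongside the cores, and sequence everything with the same archaea-detecting primers. Before removing any taxa, compare counts and prevalence at single-nucleotide resolution. Repeated detection in cores alone supports probable residence, whereas overlap requires investigation. How often methanogens enter blanks is unknown, so each project must examine its own.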